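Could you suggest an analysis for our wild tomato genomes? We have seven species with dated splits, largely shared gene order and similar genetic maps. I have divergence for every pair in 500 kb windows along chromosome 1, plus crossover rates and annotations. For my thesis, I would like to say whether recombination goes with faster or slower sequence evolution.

Most people would first correlate divergence with crossover rate across all windows. That can give the wrong sign for the interior. Ends often recombine heavily and substitute faster, probably partly through GC-biased gene conversion, and they can conceal an opposite trend between them.

Instead, draw divergence profiles from your youngest split to your oldest. If the ends increasingly bend upward, compute each pair's covariance with crossover rate twice, once overall and once in the central 50%. Try several cutoffs near the bend. If the fast regions sit elsewhere, do not trim.

Graph covariance against split time, since correlation is distorted by the growing spread of divergence. Half the slope estimates how substitution rate covaries with recombination. Bootstrap shared genomic blocks for all pairs together.

Be prepared for the overall line to climb while the central line sinks further below zero. That would fit more efficient purifying selection in recombining interior windows, although mutation rates, exon density, GC content and ancestral population sizes need considering. Evidence for this reversal is mixed, so check your other chromosomes and present both lines.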